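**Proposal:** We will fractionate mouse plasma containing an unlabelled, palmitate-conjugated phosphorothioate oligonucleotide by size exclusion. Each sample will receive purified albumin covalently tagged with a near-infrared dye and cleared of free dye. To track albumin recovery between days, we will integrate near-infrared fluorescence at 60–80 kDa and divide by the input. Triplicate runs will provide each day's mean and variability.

**Review:** Reading one size window as one protein made me pause, since replicates cannot reveal a companion that always travels alongside. In capillary electrophoresis, free plasmid can migrate with stained lipid nanoparticles, so their joint peak overstates free DNA.

For that error to arise, the companion must contribute signal. It can when the oligonucleotide bears the label: such conjugates remain at 60–80 kDa even in albumin-free plasma, plausibly on histidine-rich glycoprotein, so their peak does not establish albumin binding.

Here the dye is fixed to albumin. Neighbouring proteins remain invisible however much oligonucleotide they carry, and the proposal claims only albumin recovery. The analysis is sound. Integrate the window, divide by the input, and report the mean and standard deviation of the three runs as planned.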